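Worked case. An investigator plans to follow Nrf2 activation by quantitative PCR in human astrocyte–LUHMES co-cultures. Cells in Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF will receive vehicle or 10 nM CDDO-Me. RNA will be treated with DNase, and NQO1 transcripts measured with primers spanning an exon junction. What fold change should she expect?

Genomic DNA is the customary concern, but the DNase and primer design address it.

Her answer is also a ratio whose denominator comes from cells bathed in a complex mixture. Whenever the preparation itself triggers a pathway, deliberate stimulation has less room to act. In fresh brain slices, for instance, neurotensin receptors can leave the cell surface before any drug is applied, probably because slicing frees native peptide.

Here the medium could raise NQO1 transcripts in the vehicle wells. Setting those wells to one would hide the rise, and CDDO-Me would be judged ineffective.

Judged by NQO1 enzyme activity, this medium can activate astrocytic Nrf2 even without neurons, cAMP or GDNF, and Keap1-directed drugs can lose their whole effect in co-culture. The cause is unknown. She should suspect a result near 1-fold, although this needs verifying for mRNA.

She should test astrocytes alone, with vehicle and drug, in maintenance medium, her neuronal medium and Neurobasal with B-27, expressing everything relative to maintenance vehicle. Nrf2 siRNA should remove any baseline rise that depends on Nrf2. If her medium reads high and flat, she should change the base before touching supplements or replicate numbers, then confirm differentiation and induction in co-culture.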